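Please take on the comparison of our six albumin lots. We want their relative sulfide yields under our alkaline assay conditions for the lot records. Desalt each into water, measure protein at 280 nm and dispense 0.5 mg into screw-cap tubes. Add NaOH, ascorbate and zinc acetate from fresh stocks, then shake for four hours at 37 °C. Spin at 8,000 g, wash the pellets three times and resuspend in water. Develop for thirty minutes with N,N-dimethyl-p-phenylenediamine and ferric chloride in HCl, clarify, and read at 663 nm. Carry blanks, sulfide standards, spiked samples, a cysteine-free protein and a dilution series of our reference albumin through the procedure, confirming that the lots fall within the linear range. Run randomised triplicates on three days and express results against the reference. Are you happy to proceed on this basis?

Let's follow the sulfur from protein to cuvette. Alkali releases sulfide, zinc traps it as a solid, washing removes the soluble reagents, and acid frees it to form methylene blue. Our first question is where that sulfide comes from, because hydroxide can attack ordinary disulfides as well as persulfides and polysulfides, and albumin has seventeen disulfide bonds. That would undermine a claim about native polysulfide content. Here, though, we are recording relative yield under stated alkaline conditions, so sulfide from disulfides is a legitimate part of the measurement.

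Could we lose sulfide along the way? At high pH very little exists as volatile hydrogen sulfide, while ascorbate and capped tubes limit oxidation. Strong alkali converts some zinc to soluble zincate, but zinc sulfide is so insoluble that capture should still be favoured. We might lose fine precipitate during washing, or a little gas on acidification. However, the standards and spiked samples pass through those same steps, so poor recovery should be visible.

Next we have the colour chemistry. Leftover ascorbate could consume the ferric oxidant, but three washes should leave very little. Precipitated albumin could scatter light or carry dye down with it. Clarification deals with the scattering, the spikes test for dye loss, and the cysteine-free protein reveals background unrelated to cysteine sulfur. Methylene blue also departs from linearity at high concentrations, which is why confirming the range with the reference dilution series matters.

Finally, could formulation differences masquerade as differences in yield? Stabilisers such as acetyltryptophan absorb at 280 nm, but we desalt before measuring protein, so any remaining loading error is probably small. Tightly bound fatty acids or metals may persist, although their effect on yield is a property of the lot we are describing.

I am fairly confident that the remaining risks are small or would show up in the existing controls. We should proceed as planned and record each lot's sulfide yield against the reference under these conditions.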